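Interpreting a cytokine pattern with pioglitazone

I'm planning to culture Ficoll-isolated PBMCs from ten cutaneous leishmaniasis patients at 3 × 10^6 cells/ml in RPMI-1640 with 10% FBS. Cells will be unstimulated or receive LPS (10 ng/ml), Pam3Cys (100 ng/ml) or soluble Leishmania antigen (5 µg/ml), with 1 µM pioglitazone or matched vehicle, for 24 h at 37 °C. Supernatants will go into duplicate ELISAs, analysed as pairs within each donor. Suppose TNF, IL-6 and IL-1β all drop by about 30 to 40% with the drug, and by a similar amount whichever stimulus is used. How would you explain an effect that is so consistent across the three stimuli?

A similar drop across stimuli points to something they share. LPS acts through TLR4, Pam3Cys through TLR2/1, and Leishmania antigen through innate recognition and recall T cells, but all converge on inflammatory transcription in monocytes, the main source of these cytokines.

Cell death would also lower everything together, so it deserves consideration. However, it would require losing roughly a third of the producing cells, early enough to affect cytokines that largely accumulate in the first several hours. Pioglitazone at 1 µM is around its PPARγ-activating range and comparable to therapeutic plasma levels, well below the tens of micromolar or more at which toxicity usually becomes a concern. With serum present, matched vehicle and only 24 hours of exposure, killing on that scale is unlikely. A monocyte viability stain would document this easily.

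The likeliest explanation is a real anti-inflammatory effect downstream of the receptors. Activated PPARγ restrains NF-κB- and AP-1-dependent transcription, which TNF, IL-6 and pro-IL-1β all rely on. Partially damping that common step would give a similar 30 to 40% reduction whichever stimulus started the response. I would interpret it as general dampening of monocyte activation, with no specificity for Leishmania. Reversal by an antagonist such as GW9662 would support PPARγ dependence.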